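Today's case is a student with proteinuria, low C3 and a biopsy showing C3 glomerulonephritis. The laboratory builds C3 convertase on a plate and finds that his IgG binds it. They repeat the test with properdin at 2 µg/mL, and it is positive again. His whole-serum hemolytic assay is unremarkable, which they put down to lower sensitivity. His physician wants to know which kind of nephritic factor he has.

These readings come from two different environments. The plate measures binding with little properdin, while serum tests stabilization with considerably more. An antibody inhibited by properdin can keep roughly half its plate signal and do nothing in serum. So please don't call it independent yet.

Let function decide. Mix his serum equally with normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis separately. Run this with and without the properdin inhibitor Salp20, at 6.25 µg/mL of undiluted serum. Score once controls reach background, around 30 and 40 minutes unblocked, or 50 and 60 blocked. Divide his mean lysis by the matching normal pool's. Positive means above the healthy donors' mean ratio plus three standard deviations for that condition.

Activity only under blockade means inhibited, only without blockade means dependent, and in both means independent. Confirm by comparing purified immunoglobulin in normal and properdin-depleted serum.

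For support, titrate ELISA properdin at zero, 0.5–4 µg/mL and preferably higher. Inhibited antibodies should lose binding earlier, but the evidence is thin, so compare with functionally typed references.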